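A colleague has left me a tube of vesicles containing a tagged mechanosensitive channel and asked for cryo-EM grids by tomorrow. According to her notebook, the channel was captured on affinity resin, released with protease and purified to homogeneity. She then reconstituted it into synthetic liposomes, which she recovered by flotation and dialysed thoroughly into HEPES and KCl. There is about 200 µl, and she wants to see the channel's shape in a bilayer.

Do these need a sizing column first? I would run one and keep the void if they were vesicles from sonicated cells, fresh off the resin. Those can image poorly despite washing, probably because protease, cellular proteins and small fragments accompany them. These liposomes, however, were assembled from pure components and then floated, so that source of background is absent. Another purification would spend sample for no clear gain. I will concentrate as needed, apply 2.5 µl to glow-discharged grids, blot and plunge into liquid ethane, then screen ice and coverage as usual.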